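An early sign overstates success whenever more must go right afterwards. Stem cells frozen in gels can look fully viable a day after thawing, then stall and begin dying, probably because injury from rapid cooling takes days to emerge.

Similarly, when broth is heated to turn canadine into berberine, the starting compound vanishes long before the product finishes forming, probably because material lingers in intermediates. Both readings certify a milestone short of the goal.

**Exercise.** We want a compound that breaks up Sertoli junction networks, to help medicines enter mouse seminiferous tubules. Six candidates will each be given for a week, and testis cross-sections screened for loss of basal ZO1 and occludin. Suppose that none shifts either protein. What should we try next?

**Solution.** Basal staining is another milestone, like next-day viability or vanished canadine. A connected network corresponds to lasting growth or finished berberine. Confusing the two makes junctions seem healthier than they are, so we could discard an active compound.

Waiting longer helps in both earlier cases, but here the obstacle is viewing angle. Cut edge-on, even a fragmented mesh can show the two proteins together basally, so sections cannot establish that it survived.

Repeat the same doses and stain whole-mount tubules for ZO1. Collect confocal stacks through the junctional layer and project them without the far wall, which could fill gaps. In several regions per mouse, look for fragments where vehicle controls show continuous borders. Test promising compounds for leakage separately, with a biotin tracer.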